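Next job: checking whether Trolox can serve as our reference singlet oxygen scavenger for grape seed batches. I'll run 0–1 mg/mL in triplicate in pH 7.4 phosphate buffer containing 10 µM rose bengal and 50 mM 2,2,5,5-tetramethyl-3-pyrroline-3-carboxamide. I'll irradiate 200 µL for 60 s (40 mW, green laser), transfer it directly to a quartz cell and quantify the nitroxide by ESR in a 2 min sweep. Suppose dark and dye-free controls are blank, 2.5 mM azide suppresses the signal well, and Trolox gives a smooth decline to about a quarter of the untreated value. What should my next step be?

What does a Trolox tube have that our untreated tube lacks, besides a singlet oxygen scavenger? It has a reductant, so we should ask whether it erases the nitroxide, which the blanks and azide would not reveal. To explain the decline, it would have to remove three quarters of the radical within minutes. Ascorbate can reduce nitroxides appreciably, but Trolox is a much weaker reductant, and five-membered nitroxides are particularly resistant. At pH 7.4, with immediate reading, that loss should be small.

Can scavenging account for the effect? Our top dose is 4 mM. With a rough quenching constant of 10⁸ per molar per second or somewhat more, Trolox competes well with singlet oxygen's roughly four-microsecond decay in water, so a severalfold drop is reasonable.

Trolox barely absorbs green light, so it won't shade the dye. It may quench some triplet rose bengal, which would matter for extracting a true rate constant, but much less for a benchmark under fixed conditions.

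We can therefore adopt Trolox as the reference. Next, we fit the curve for its half-inhibitory concentration and run grape seed dilution series alongside fresh Trolox, with identical timing and solvent, reporting the batches as Trolox equivalents in this assay.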